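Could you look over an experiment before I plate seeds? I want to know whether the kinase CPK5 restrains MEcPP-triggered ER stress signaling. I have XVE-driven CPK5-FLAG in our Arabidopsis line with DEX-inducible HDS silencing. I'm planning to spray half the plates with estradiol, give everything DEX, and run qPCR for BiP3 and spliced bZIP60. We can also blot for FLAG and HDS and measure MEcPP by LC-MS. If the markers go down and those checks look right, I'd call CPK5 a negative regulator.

Plate the HDS-silencing parent as well, and give it both sprays. Estradiol pretreatment lowers these two markers even in seedlings lacking XVE and the transgene, so your design would make an inert kinase look like a negative regulator. Your checks would all pass, since FLAG induction, HDS loss and MEcPP accumulation proceed as usual.

1. Set up four groups together: parent with DMSO, parent with estradiol, CPK5 line with DMSO, and CPK5 line with estradiol. Use several independently treated plates per group as biological replicates. Add plates without DEX if you also need to demonstrate marker induction.

2. Nine days after germination, spray 30 μM β-estradiol or matched DMSO. Keep estradiol out of the germination medium, because continuous exposure stunts even the parent.

3. On day 11, apply 15 μM DEX to all four groups.

4. Harvest on day 14. Expect largely normal seedlings, with new leaves yellowed by the DEX treatment. The markers are still suppressed on this schedule, however healthy the plants look.

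5. Run your blots and LC-MS to confirm that induction and silencing worked, and then do the qPCR.

6. For each replicate and marker, calculate y = Ct(reference) − Ct(marker). Call the group means y1 to y4, in the order given in step 1.

7. Calculate y2 − y1, which is estradiol's own log2 effect. The construct's effect is (y4 − y3) − (y2 − y1), provided estradiol itself acts equally in both lines on that scale.

8. Fit a two-way ANOVA and report the genotype × estradiol interaction with its confidence interval.

9. Base your claim on that interaction. If the lines fall by similar amounts, report no evidence of a CPK5 effect. If the CPK5 line falls clearly further, put an empty-vector XVE line through the same treatments, and call CPK5 a negative regulator if its drop exceeds that line's too.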